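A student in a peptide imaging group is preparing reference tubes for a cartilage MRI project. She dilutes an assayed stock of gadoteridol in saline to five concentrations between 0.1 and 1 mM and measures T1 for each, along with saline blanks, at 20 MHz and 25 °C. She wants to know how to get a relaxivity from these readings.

Each complex adds independently to water relaxation, so identical complexes contribute in proportion to their concentration:

1/T1 = 1/T1(saline) + r1·c.

This proportionality can fail when peptide-bearing chelates associate and tumble more slowly as concentration rises, making separate r1 values over a wide range necessary. Her tubes, however, contain gadoteridol, a small chelate with no peptide that remains monomeric under these conditions. Its tumbling, and therefore r1, stays constant.

She should fit 1/T1 in s⁻¹ against c in mM by ordinary linear regression and report the slope with its uncertainty, medium, field and temperature.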